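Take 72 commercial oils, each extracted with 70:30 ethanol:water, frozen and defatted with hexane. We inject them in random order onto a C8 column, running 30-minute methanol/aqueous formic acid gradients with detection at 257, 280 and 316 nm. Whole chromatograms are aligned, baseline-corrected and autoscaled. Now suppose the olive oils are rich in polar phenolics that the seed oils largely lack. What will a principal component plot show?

Principal component analysis of chromatograms works best on samples that differ in many compounds varying together. Aqueous alcohol extraction with reversed-phase UV detection likewise suits oils with a substantial polar, aromatic fraction, virgin olive oil being the classic case. These olive oils meet both conditions. Tyrosol, hydroxytyrosol and their secoiridoid derivatives enter the ethanol and water, largely stay there during freezing and hexane washing, and absorb around 280 nm, while phenolic acids and flavonoids contribute at the other wavelengths.

Autoscaling assumes that each variable carries information, which is less true of whole chromatograms than of peak tables. Empty stretches of baseline receive the same weight as peaks, and the nearly blank seed oil extracts offer few landmarks for alignment. However, each phenolic peak spans many time points, and many peaks rise together in olive oil. That correlated variation accumulates in one component, whereas random noise spreads over many. Noise should lower the percentage of variance explained without erasing the separation.

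Instrument drift is a more serious candidate because it is also correlated. The series takes at least 36 hours, and some retention or baseline change may survive correction. To hide the grouping, it would have to rival a near presence-or-absence difference across much of the chromatogram, which is unlikely in a normally functioning system. Random injection order also makes it very unlikely to mimic oil type. Colouring the scores by run order would reveal any drift component.

The plot should therefore show olive oils separated from seed oils, most likely along the first component, with loadings concentrated in the phenolic peak regions. The olive oils will probably spread more widely, reflecting cultivar, processing and storage. The seed oils should form a tighter group, with different seed types possibly overlapping because this extract captures little of what distinguishes them.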